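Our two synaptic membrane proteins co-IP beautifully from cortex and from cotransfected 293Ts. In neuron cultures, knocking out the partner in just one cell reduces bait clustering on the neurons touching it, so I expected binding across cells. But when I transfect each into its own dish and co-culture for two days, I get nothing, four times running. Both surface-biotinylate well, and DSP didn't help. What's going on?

Your co-culture may be missing a component: the bait may need partner in its own membrane to capture a neighbour's copy. This isn't established for your pair, so co-culture bait-plus-partner cells with cells expressing differently tagged partner. Precipitate the bait and blot for the neighbour's tag, with no-bait, empty-vector neighbour and mixed-lysate controls.

They could also bind only in cis. Your knockout result still fits if the partner stabilises something that does bridge the cleft, either the bait itself or a third protein missing from 293Ts. Co-culture cells expressing both proteins with cells expressing differently tagged bait, and look for recruitment to contacts with and without the partner. Also check whether knockout neurons lose their own surface bait.

Weak trans binding remains possible, since contacts hold little of the total protein and DSP needs suitably spaced lysines. Rotate red and green singly transfected cells for an hour in 2 mM calcium, with neurexin and neuroligin as a positive control. If only the control aggregates, apply clustered partner ectodomain-Fc to wild-type and bait-knockout neurons to look for binding that needs neuronal factors.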